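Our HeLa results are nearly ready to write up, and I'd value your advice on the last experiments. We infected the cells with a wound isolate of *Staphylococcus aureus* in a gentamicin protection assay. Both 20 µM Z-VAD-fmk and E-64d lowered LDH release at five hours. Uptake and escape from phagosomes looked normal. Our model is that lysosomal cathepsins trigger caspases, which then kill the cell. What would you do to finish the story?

Both drugs could be acting on one bacterial enzyme. *S. aureus* secretes staphopain A, a cysteine protease that promotes apoptosis-like death once the bacteria reach the epithelial cytosol. E-64 inhibits it, which makes E-64d rescue ambiguous, and Z-VAD-fmk inhibits it too, though more weakly. Because the bulk of early lysis can require this protease, incomplete inhibition might be enough to matter. Uptake, escape and early replication would all look normal.

Start by confirming that your isolate secretes the enzyme. Then measure cleavage of a fluorogenic substrate by purified staphopain A over a Z-VAD-fmk dilution series bracketing 20 µM. Run solvent alone, wells without enzyme, and E-64 as the positive inhibition control.

Put most of your effort into an existing matched set of wild-type, staphopain A-deficient and complemented strains. Test each with each drug and its vehicle. Take off the corresponding uninfected background and express protection as 1 − (drug LDH / vehicle LDH). A drug that still protects against the mutant has some other target. If it stops protecting, it may inhibit staphopain directly or block a host step downstream. Use the complemented strain to restore activity, since protease added to the medium cannot stand in for cytosolic bacteria.

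Extend the time course as well. At five hours the mutant may cause too little lysis to show any rescue, but by about ten it can match the wild type.

Finally, infect caspase knockout cells, and time caspase activation against membrane rupture in the parental line. Staphopain-driven death includes late activation, so a positive signal alone is insufficient.

These controls follow from the mechanism, and their outcome is open. Inhibition of purified enzyme doesn't tell us how much occurs in HeLa cells, so your model could still be partly right. If you submit first, give each percentage reduction at five hours and state that possible staphopain A inhibition prevents assigning it to cathepsins or caspases.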